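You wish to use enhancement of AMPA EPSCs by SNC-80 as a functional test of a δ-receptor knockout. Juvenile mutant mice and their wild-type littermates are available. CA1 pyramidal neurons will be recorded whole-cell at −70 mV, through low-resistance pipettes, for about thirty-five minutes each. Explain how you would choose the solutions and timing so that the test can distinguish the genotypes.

Model answer: The test interprets a missing response, using a technique that itself takes things out of cells. If the technique removes an inhibitor that the stimulus normally overcomes, even a normal cell will already be fully released, and will resemble a mutant.

In this case the pipette draws out polyamines, which limit current through calcium-permeable AMPA receptors. δ agonists apparently enhance EPSCs by lifting that limit. With a conventional internal, wild-type currents can grow spontaneously and then ignore SNC-80. Failure to respond would say nothing about the deletion.

I would therefore use a caesium-based internal with ATP, GTP and 100 µM spermine, which can be needed even at this negative potential. The bath would contain GABA-A and NMDA blockers, since δ enhancement can persist without disinhibition. I would stimulate an unpotentiated pathway every ten seconds from break-in, confirm that amplitudes at 10–15 minutes remain close to those in the first half-minute, and apply 1 µM SNC-80 for 10–20 minutes.

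Because laboratories report mixed outcomes, I would first compare interleaved wild-type cells with and without spermine, looking for enhancement of roughly half in the supplemented ones. Only after seeing a reliable response would I test the mutants, using the same spermine-containing solution.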